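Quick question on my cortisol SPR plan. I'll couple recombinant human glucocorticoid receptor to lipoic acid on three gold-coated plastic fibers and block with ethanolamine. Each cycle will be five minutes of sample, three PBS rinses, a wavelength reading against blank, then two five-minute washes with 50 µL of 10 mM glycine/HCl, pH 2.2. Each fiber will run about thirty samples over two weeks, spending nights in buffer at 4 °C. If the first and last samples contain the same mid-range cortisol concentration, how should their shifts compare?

Let's follow the cortisol. It leaves the sample, enters a folded receptor's pocket, and has to stay through three rinses to give us a shift. Some washes away, but identical rinses should remove a similar fraction each time. Equal shifts therefore depend on equal numbers of empty, working pockets.

Now we strip. Any cortisol left behind blocks a site, but the larger concern is the receptor. By sample thirty, it has spent 290 minutes at pH 2.2 and two weeks in buffer. Glucocorticoid receptor is unstable without ligand or chaperones, and acid-unfolded molecules are unlikely to refold fully. They stay covalently attached, so our baseline can look healthy while binding disappears, and blank subtraction cannot correct that.

How much damage can we afford? To finish within 10%, we must lose under roughly 0.4% per cycle. An illustrative 2% loss leaves about 55% of the sites, and 5% leaves about 23%. This receptor could easily do worse.

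We should expect the last shift to be substantially smaller, possibly near blank, so the original calibration would underestimate cortisol. Before using real samples, we should cycle one standard repeatedly on a spare fiber, then either limit reuse with bracketing standards or switch to gentler regeneration or an anti-cortisol antibody.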